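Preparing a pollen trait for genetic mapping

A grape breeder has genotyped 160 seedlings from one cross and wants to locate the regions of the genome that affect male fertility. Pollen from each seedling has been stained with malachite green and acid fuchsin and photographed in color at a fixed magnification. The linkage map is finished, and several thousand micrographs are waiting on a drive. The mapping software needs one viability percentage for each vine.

Mapping responds to any inherited feature that changes the score, including a staining artifact. In some grape genotypes, viable grains bear small fuchsin-positive blobs, probably expelled cytoplasm. These appear in the green channel, which supplies the viable count, but not in red, which supplies the total. A shared minimum area low enough for aborted grains can admit them, and an apparent fertility locus could then reflect blob formation. Each channel therefore needs its own minimum.

1. Examine raw images of every seedling, noting any blobs.
2. Split the color channels and threshold red and green independently. Dilate, fill holes, erode, and run a watershed.
3. Classify examples of aborted grains, viable grains, and blobs by eye across the family, and measure their areas.
4. **Place the red minimum below the smallest aborted grains and the green minimum just below the smallest viable grains in the family.** Aborted grains still enter the total through red.
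5. Leave the other limits broad. Starting values for grape are 60–800 pixels² in red, 100–800 pixels² in green, and circularity of 0.40–1.00, but the areas must be derived for your optics.
6. Count about 1,000 grains per vine, at roughly 30–280 per image. Sum over images and calculate 100 × green count / red count.

Before mapping, confirm on overlays that each green object is a whole grain also counted in red. The benefit of the higher minimum has not been measured in isolation, so run both green settings and inspect what drops out. Compare with manual percentages within genotypes, because a good pooled correlation can conceal a few inflated vines. Agreement between slides cannot exclude an artifact that recurs on each.

Where blobs and viable grains overlap in area, count manually or test a rule requiring a matching red object. Report any loci as affecting stained viability, since germination remains untested.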